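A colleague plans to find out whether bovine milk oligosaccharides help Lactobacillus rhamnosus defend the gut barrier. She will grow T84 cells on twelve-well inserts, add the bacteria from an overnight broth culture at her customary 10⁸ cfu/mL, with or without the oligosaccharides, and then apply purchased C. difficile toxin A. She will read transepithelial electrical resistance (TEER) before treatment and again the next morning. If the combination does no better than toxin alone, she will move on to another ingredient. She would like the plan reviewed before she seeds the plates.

The inoculum needs to change, because this plan would make a working combination look useless. In this assay the pair protects best from a starting density of 10⁵ cfu/mL, where it does more than its two parts added together. It still protects considerably at 10⁴ and 10⁶, but above 10⁷ the protection is gone, for reasons nobody yet knows. I recommend the following.

1. Set up tenfold inocula from 10⁴ to 10⁸ cfu/mL, each with and without oligosaccharides. A lactose-depleted whey fraction works at 5 mg/mL.
2. Use antibiotic-free medium and put the bacteria directly on the cells. Penicillin–streptomycin abolishes protection, and so does separating bacteria from cells with an insert.
3. Record baseline TEER, pretreat for 2 hours, and then challenge for about 20 hours. Use enough toxin to bring unprotected wells down to 20% of baseline.
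4. Include toxin-only wells, challenged wells with oligosaccharides alone, and 20% MRS broth as a positive reference. Since MRS protects, also test the amount of broth carried in with the inoculum. If that protects too, try washing the bacteria.
5. Express each final reading as a percentage of its baseline, and compare the combination with its controls at every inoculum.

She should not save plates by choosing the dose with bacteria alone. They protect weakly and do best at about a hundred times the density that suits the pair. Toxin-free wells cannot choose it either, since limited evidence suggests that very heavy loads leave an unchallenged monolayer looking healthy. Yellow medium is no reason to discard a dose, as protective cultures reach about pH 5.

If nothing protects while the reference does, she should reconsider the oligosaccharide dose or the pairing. If 10⁸ does as well as the rest, she can keep it. If a lighter inoculum does better, as I expect, she should confirm it and adopt it.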